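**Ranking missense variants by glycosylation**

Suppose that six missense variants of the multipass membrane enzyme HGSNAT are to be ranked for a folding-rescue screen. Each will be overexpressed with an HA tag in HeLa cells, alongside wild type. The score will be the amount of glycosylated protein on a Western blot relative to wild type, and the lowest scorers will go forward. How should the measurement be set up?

The ranking depends first on measuring the right band. Wild-type HGSNAT is predicted at about 70 kDa, but its glycosylated monomer runs at 62 kDa. A heated SDS lysate gives mainly a band about a quarter higher, probably an aggregate. Scoring that band as the glycoform could rank variants by their response to sample handling.

Prepare each harvest in two ways. Extract half directly in 2% SDS and heat at 65°C in reducing buffer. Freeze-thaw the remainder six times with protease inhibitors, pellet the membranes (100,000 g, 30 minutes, 4°C), and extract overnight at 4°C in Tris-buffered saline with 1% dodecyl maltoside and inhibitors. Spin again, then denature both fractions overnight at room temperature in reducing buffer with 2% SDS. Taken as a whole, this procedure yields more monomer.

Blot equal cell equivalents of all three samples, using the pellet to reveal unextracted protein. Suspect aggregation wherever harsh preparation strengthens the upper band at the lower band's expense. Once the bands are assigned, score the monomer in the gently prepared samples.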